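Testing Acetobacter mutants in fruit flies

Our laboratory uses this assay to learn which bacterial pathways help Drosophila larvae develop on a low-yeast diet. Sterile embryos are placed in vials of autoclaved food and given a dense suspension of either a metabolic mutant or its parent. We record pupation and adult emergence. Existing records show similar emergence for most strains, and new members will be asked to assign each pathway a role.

1. Test each mutant and parent at both the routine dose and a much smaller one. Abundant broth-grown cells may supply nutrients that conceal a missing pathway, and extra vials cannot remove that supply. The evidence comes from mosquitoes, at about 10⁸ versus 10³ CFU/mL, so flies need their own test.
2. Titrate to the lowest dose at which the parent reliably supports development, because the comparison needs a working reference.
3. Wash and plate the inocula, equalise food and include sterile vials, so that differences can be attributed to strain and dose.
4. Score adults, stalled larvae and deaths daily across independent replicates, to separate delay from mortality.
5. Count viable bacteria in food and larvae. Fewer adults suggest a metabolic contribution when the mutant grows and colonises normally.
6. Fit the binomial model adult ~ strain * dose + (1 | replicate) + (1 | vial), since vial mates share conditions. Correct the within-dose comparisons and complement hits to confirm the gene.
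7. Report a pathway as dispensable, stating dose and diet, only if the low-dose interval excludes a meaningful loss.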